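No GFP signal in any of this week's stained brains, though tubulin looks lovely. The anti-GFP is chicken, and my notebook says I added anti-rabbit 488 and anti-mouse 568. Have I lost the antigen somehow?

Your antigen is almost certainly fine. Anti-rabbit 488 won't recognise a chicken primary, so the GFP antibody had nothing to detect it, while anti-mouse 568 presumably picked up your tubulin. You can probably rescue the same brains.

- If they are mounted, float off the coverslips in PBS and wash out the mountant with several changes of PBS containing your usual detergent.
- Block for an hour, then add anti-chicken IgY 488 at about 1:500 overnight at 4°C in the dark, or for your usual secondary incubation if that is longer.
- Wash at least four times for 30 minutes each, then remount. The leftover anti-rabbit shouldn't interfere, provided there is no rabbit primary in the mix.

Try two or three brains first, ideally from fish you saw fluorescing before fixation, and keep the rest at 4°C in the dark. Green signal in the expected pattern settles it. If it is weak or absent, repeat the chicken primary at about 1:500 for one or two nights, followed by the correct secondary. If that also fails, check that the fish carry the transgene and test the antibodies on a known positive.

Should you have no anti-chicken secondary, a rabbit anti-GFP followed by your existing anti-rabbit 488 is a good alternative.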